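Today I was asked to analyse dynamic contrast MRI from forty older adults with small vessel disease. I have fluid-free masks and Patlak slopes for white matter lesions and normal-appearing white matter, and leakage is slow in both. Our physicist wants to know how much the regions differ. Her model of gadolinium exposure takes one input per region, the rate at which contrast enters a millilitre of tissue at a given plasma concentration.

Slopes mislead when read as wall permeability, because they also reflect vessel surface. For that question, I would report plasma volume, check its direction in lesions since labs disagree, and show contrasts with and without it. Wider vessels hold more plasma per unit surface, so adjustment could also hide leakier walls.

But she needs entry per millilitre of tissue, which is exactly what the slope measures. Surface rightly belongs in that number. I will compare the unadjusted slopes within participants and send her the regional means, paired difference and confidence interval.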